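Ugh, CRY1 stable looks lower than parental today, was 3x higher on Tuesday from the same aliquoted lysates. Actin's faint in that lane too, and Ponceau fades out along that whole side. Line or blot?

Almost certainly the blot. These are the same lysates, so the line can't have changed since Tuesday, and Ponceau fading along a whole side points to uneven transfer. I won't quantify this one, since normalizing to faint actin won't rescue it.

The likeliest cause is poor contact from tired sponges or a loosely closed cassette, followed by low buffer or a partly wetted membrane. If I still have the gel, a Coomassie stain will help: extra protein left on that side means poor transfer. If the ladder on that side is faint too, that also argues against my samples.

I'll rerun fresh aliquots, fully thawed and mixed, at 20 to 30 µg per lane, alternating parental and stable in duplicate in the middle of the gel. I'll wet the membrane evenly (methanol first for PVDF), use fresh sponges, roll out each layer, and wet transfer fully submerged in cold buffer at 100 V for 60 to 75 minutes. Then I'll check Ponceau before spending any antibody.

If the same side fades again, I'll swap the cassette or transfer unit. If the weakness follows the sample, I'll check for precipitate, remeasure the protein, and make new lysates if needed, harvesting both lines at the same time after a medium change because CRY1 cycles. Until then, Tuesday's 3x is my best estimate.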